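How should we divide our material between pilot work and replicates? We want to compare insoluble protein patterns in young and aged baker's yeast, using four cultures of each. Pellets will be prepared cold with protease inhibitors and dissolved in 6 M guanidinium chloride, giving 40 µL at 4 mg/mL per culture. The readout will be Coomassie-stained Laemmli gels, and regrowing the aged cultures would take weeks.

Proteolysis is the familiar fear with yeast, but cold handling and inhibitors address it.

Your budget turns more on whether an ingredient that precipitates during analysis has to be removed beforehand. Sometimes it doesn't, because the molecules being measured can move on and leave the deposit at the start.

That is probably why nuclear extracts in guanidinium give readable gels even though dodecyl sulfate drops out in the wells. I suspect yeast extracts will too, in which case budgeting for cleanup trials would waste scarce sample.

Keep all eight replicates, and spend 10 µL of one young extract on testing direct loading. Add 10 µL of water to reach 3 M and 5 µL of 5× Laemmli buffer, then boil and load. Include a known protein mixture with and without 3 M guanidinium, spaced well apart. Hold 80 V until the precipitate has formed and the dye has reached the inside of the stacking gel. With the power off, flush the wells and exchange the running buffer, then resume. If widths are even, bands distinct and the controls alike, run all eight that way at 3 M.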